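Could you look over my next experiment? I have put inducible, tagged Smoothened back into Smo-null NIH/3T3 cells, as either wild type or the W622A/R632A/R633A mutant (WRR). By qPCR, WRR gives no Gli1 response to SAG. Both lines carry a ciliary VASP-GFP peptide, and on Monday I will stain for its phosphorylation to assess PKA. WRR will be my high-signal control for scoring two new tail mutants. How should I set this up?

Change your control to A635S. Expect WRR to give a low signal despite its failure to induce Gli1, for reasons still unknown. Your prediction could miss by the whole gap between null and rescued cells. A635S, designed to convert the pseudosubstrate into a substrate, weakens suppression, though it may not reach the null level.

1. Run null, wild-type and A635S cells beside your mutants, and measure Gli1 mRNA separately in each. Match ciliary SMO levels, since excess could mask a defect.
2. Give 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes. Tune forskolin to a midrange response that H89 blocks.
3. Mask cilia on summed GFP images. Subtract the mean of a ten-pixel surrounding ring in each channel, divide phospho-VASP by GFP, and compare biological replicate means.
4. If suppression persists, try pertussis toxin (100 ng/mL, 16 hours), verifying that it blocks suppression by SSTR3.
5. Report both readouts, especially when they disagree.

Other labs have had mixed results, so confirm how these controls behave before scoring your new mutants.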